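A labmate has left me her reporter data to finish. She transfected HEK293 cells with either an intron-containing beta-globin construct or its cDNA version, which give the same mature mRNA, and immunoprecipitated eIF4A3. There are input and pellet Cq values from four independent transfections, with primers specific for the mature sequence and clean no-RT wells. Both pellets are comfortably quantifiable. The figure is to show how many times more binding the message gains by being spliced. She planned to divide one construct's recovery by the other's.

These signals come from eIF4A3 deposited during splicing, plus whatever associates without splicing, plus RNA sticking to the beads. The cDNA reporter can contribute the last two, so I should think about what dividing by it means.

Trouble arises when an intronless message is treated as unbound and the quotient is called enrichment over background. In cells, eIF4A3 and Casc3 can crosslink to such messages, and the division then removes real signal. Labs do not all see this binding, so anyone claiming a true negative should verify it with a matched control IP and a knockdown.

Her figure, however, asks for the gain from splicing. Any binding without an intron belongs in that baseline, and nothing requires it to be zero. Her plan is right.

For each construct I will calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), with f equal to input volume divided by IP lysate volume. This accounts for unequal expression. Then I will divide spliced by cDNA recovery within each experiment, average the four log ratios, and label the axis "preference for spliced RNA."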